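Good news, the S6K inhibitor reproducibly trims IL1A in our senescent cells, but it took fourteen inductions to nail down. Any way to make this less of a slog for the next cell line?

Needing fourteen inductions suggests a small effect relative to your noise, which is what I'd expect if this is LY2584702 in RAS-senescent fibroblasts. Other compounds and lines may differ, so I'd look for a bigger window before replicating again.

1. Pilot the timing and dose. Sample around days four, seven and ten, then try three doses at the best time, starting at induction. Check phospho-S6 just before a medium change, but choose conditions by IL1A, which can barely move even when phospho-S6 is gone.
2. Include rapamycin at 20 to 100 nM. If it works strongly while your inhibitor only trims IL1A, the inhibitor probably has a low ceiling. S6K1/2 knockdown can give a much larger effect, so use that if your question is about the kinases themselves.
3. Cut variation between inductions. Bank cells at one passage, use one serum lot, and fix the seeding density and time from last feed to harvest. Split each induction between vehicle and drug, and analyze paired delta Ct values with two stable reference genes.
4. Mine your existing cDNA. IL1B, IL6, CXCL8 or a combined score may respond more clearly. Choose the endpoint before starting the new line.

Use the mean and standard deviation of your fourteen paired differences to set the sample size, since knockdown or rapamycin would probably overstate the effect. Halving the standard deviation cuts the required inductions up to fourfold. Then run independent thaws in overlapping batches. If IL1A barely induces in the pilot, pick another line.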